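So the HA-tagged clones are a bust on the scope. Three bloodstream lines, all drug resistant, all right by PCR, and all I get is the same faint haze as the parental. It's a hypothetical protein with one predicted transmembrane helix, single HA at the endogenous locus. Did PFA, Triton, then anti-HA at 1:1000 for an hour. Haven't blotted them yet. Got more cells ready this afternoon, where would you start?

Start with the blot. My bet is that a single HA on a scarce protein is below your detection limit, but correct PCR doesn't prove expression.

1. Lyse washed cells from all three clones and the parental, loading 5 to 10 million per lane, plus a known HA-positive line if available. Heat at 50°C for 10 minutes, since boiling can aggregate membrane proteins.
2. Wash the rest in ice-cold PBS with glucose and fix this afternoon. Compare 3% PFA at 0°C for 10 minutes followed by 0.1% Triton for 5 minutes, cold PFA with 0.1% saponin kept in throughout, and methanol at minus 20°C for 10 minutes. Saponin is gentler on membrane proteins, while methanol can expose a tag buried under VSG. Keep the PFA cold because warmer fixation may seal the coat over an external tag, which Triton won't undo.
3. Stain at 1:100 and 1:250 overnight at 4°C, alongside the parental and positive control. If that control fails too, replace the antibody or secondary.

A clone-specific band means the protein is there, so pursue the best staining condition, adding tyramide amplification if needed. With no band, sequence the junction to check the frame, and make sure the tag isn't lost with a signal peptide or GPI signal. A lone terminal helix could be either.

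If the construct is sound, retag with 3xHA, a spaghetti monster HA or mNeonGreen. Ordering those primers today could save you a week.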